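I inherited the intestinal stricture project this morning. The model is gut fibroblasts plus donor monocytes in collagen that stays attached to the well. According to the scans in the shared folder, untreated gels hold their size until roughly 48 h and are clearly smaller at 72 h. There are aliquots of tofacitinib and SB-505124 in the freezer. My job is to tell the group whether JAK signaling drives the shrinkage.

The routine would be to dose at casting and come back three days later, but that could hand me a false negative. In this kind of co-culture, tofacitinib can do little when given at the start and nearly abolish contraction when given at 24 h. SB-505124 works the other way around. Above all, then, I need gels that see no drug on their first day.

I'll pour 250 µL drug-free gels into 48-well plates, each holding about 200,000 fibroblasts and one million monocytes. They get 1 h at 37°C to set, then 750 µL medium, and they stay attached. My clock starts there.

Each donor needs three wells apiece for vehicle, early drug and late drug. I also want fibroblasts alone, which should stay full size, and co-cultures with 5 µM SB-505124 from 0 h to show that I can inhibit contraction.

Counting the gel, a well holds 1 mL, so 10 µL of 100 µM tofacitinib makes about 1 µM. The early wells get that at 0 h and the late wells at 24 h, with matched vehicle for the others each time. I mustn't replace the medium, or I'll discard what the cells have secreted. I'll scan every day and make sure the vehicle gels haven't moved before the late addition.

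At 72 h, percent contraction is 100 × (uncontracted area − final area) / uncontracted area. I'll average the triplicates and compare with vehicle within donors, naming the late arm as primary in advance. A negative only counts if parallel gels show suppressed phospho-STAT3.

Could I just top up daily? That assumes the drug fades, but adaptation or an opposing early effect on monocytes is also possible, and none of these has been tested. A twice-dosed arm would be a useful extra. Support for 24 h itself is thin, so I'll stagger more additions across the lag if the answer is unclear.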